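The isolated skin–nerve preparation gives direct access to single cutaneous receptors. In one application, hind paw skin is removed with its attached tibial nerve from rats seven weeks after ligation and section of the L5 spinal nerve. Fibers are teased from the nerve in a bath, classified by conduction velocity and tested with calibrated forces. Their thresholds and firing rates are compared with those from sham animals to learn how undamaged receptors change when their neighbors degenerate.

A fiber in the bath carries no sign of its spinal segment. Calling it undamaged assumes that L5 never returned, yet L5 axons can detour around the suture and reinnervate the paw by three to four weeks. Conduction velocity will not sort them out, because myelination changes during regeneration.

The simplest remedy is to harvest well before they can arrive. The earliest arrival in days is roughly the distance from the injury divided by 4 mm/day, or 24 days for 96 mm. Connection may come a few days sooner, so the first week provides a comfortable margin.

If seven weeks is essential, test the route in identically operated animals, since regrowth may depend on surgical technique. Look ventral to the ligature for a translucent or whitish nerve. Then record from centrally cut L5 dorsal root filaments, 30–50 µm thick, throughout most of the root while stimulating the sciatic nerve and probing the skin normally harvested. If L5 responds, or goes untested, describe the bath sample as possibly containing both spared and regenerated afferents.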